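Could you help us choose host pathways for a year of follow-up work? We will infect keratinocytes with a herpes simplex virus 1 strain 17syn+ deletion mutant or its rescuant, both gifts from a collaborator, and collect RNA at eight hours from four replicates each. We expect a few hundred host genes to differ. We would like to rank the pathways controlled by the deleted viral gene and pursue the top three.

First establish that your comparison isolates that gene, because the whole ranking depends on it. A mutant and its supplied rescuant can be right at the target while differing by about a dozen protein-altering mutations elsewhere. This occurs in 17syn+ derivatives from a single source, which leaves its wider frequency open. Any host response to those mutations would appear in all four replicates and could top your list.

1. Before infecting, sequence complete viral genomes from the actual inocula, and avoid further passage.
2. Align the two to one reference. Check that the deletion has its stated extent, then find the substitutions, indels, large deletions and foreign sequence that they do not share.
3. Give each variant a coding consequence and a frequency, calculated as variant reads over total reads at the site. Treat intermediate frequencies as a sign of possible mixture, and record unresolved stretches such as tandem repeats.
4. Keep the pair if essentially all near-fixed variants beyond the deletion occur in both. Those shared changes cannot on their own produce an expression difference.
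5. If the pair is mismatched, include independent, sequenced mutants and several viruses with the locus intact, retaining responses that separate the two groups. A fresh pair from one cloned genome is also workable, and its sequenced, matching parent can serve as the control. Sequence new stocks as well, since a couple of unintended protein-altering differences are to be expected. Neither design has been established as better, so let availability guide you.
6. Run differential expression on the supported comparison, control the false discovery rate, and rank pathways by enrichment and effect size.

Describe any earlier list as differences between two stocks, with background mutations not ruled out. Commit the year to the three strongest pathways that come from a matched pair or hold across independent mutants.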